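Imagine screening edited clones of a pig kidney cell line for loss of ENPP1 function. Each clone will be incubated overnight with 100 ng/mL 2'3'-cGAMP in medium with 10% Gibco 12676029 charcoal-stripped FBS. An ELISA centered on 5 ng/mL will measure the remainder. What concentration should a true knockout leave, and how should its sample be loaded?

What remains equals the input minus losses to medium and cells. Assuming heavy loss to serum predicts a trace, yet ENPP1-negative MC38 cultures in this serum retain nearly everything overnight, while active ENPP1 depletes it. For pig knockouts, near-input recovery is a prediction to test, giving a first dilution of 100/5, or twentyfold. Measure the medium's contribution overnight in replicate wells lacking cells and inhibitor, with and without serum. If both hold their starting level within replicate scatter, screen without protective inhibitor at 1:20, adding less diluted aliquots for uncharacterized clones.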